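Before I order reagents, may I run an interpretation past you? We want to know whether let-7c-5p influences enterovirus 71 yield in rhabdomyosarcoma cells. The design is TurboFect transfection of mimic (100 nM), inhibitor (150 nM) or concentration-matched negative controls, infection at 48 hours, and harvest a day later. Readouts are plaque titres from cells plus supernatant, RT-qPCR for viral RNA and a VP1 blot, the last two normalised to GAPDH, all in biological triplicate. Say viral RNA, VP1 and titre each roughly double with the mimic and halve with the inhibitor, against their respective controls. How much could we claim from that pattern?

Let's put the dose on the board first. A millilitre at 100 nM offers roughly a hundred million oligonucleotides per cell, so even modest uptake could cause stress or compete for Argonaute. But each reagent has a concentration-matched control carrying that same burden. To fake our pattern, we would need separate sequence-specific artefacts of about twofold in opposite directions, which is much less likely than a let-7 effect.

Does anything run out? These reagents generally act for several days, covering our 72 hours. A viral cycle takes roughly eight hours, so susceptible cells could become limiting by harvest, but that would tend to shrink the difference. Twofold is only one PCR cycle, yet protein and infectious yield agree with it.

We should also allow for the inhibitor binding closely related let-7 members. That limits any claim that let-7c is unique, while the mimic still shows that raising it increases yield.

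So we can claim that let-7c-5p activity modestly promotes enterovirus 71 production in these cells, with about a twofold change, or 0.3 log10, in each direction at 24 hours. Its relatives may share the role, and the target and affected step remain open. We can order the reagents as planned.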